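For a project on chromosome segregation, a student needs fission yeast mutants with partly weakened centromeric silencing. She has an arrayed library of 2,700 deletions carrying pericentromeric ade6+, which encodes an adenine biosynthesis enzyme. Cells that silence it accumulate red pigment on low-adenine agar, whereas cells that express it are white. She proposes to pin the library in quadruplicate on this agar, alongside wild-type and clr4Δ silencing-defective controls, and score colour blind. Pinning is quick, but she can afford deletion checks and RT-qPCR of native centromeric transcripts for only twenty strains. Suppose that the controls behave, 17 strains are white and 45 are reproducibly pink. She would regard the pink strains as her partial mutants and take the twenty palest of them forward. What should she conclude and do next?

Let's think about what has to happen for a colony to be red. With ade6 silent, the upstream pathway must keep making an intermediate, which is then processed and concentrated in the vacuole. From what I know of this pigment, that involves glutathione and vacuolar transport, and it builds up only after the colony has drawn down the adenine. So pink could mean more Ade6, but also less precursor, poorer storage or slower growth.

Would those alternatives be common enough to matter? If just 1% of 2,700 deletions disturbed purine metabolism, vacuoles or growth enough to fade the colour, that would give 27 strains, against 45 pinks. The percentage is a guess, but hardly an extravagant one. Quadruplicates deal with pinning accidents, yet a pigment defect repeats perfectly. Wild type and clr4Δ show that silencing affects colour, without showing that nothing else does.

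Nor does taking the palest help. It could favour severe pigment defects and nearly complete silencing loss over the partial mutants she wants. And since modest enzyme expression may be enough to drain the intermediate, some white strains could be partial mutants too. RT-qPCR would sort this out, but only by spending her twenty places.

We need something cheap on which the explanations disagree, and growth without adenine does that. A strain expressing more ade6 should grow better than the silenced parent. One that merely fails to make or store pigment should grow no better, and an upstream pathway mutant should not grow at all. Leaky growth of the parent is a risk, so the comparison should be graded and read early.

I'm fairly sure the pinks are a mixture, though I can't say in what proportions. Should the growth test cover only the pale strains, then? That would remove impostors, but it assumes that every useful mutant looks pale. If deletions can shift pigment independently of silencing, some could deepen it and hide a real defect. And a colony in which only a minority of cells express ade6 might still be scored red, whereas on agar without adenine those are the very cells that would multiply. I can't say how many such mutants there are, but they would be the mild kind she wants. Since pinning is quick and only the follow-up is scarce, a colour filter saves her very little.

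She should therefore repin the whole library in quadruplicate on minimal agar without adenine, with wild type and clr4Δ, and read it while the parent still lags clearly. A matching plate with adenine will show which strains are simply sick. Her partial candidates are those growing clearly better than wild type but less well than clr4Δ, whether they were red, pink or white. Up to twenty of these should get the deletion checks and RT-qPCR, with no places reserved for pinks. A verified deletion with native transcripts between the two controls can then be called a partial silencing mutant.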